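## Carbon-13 can miss fatty acid synthesis

In insect-stage trypanosomes grown with serum, overnight [U-13C]acetate labelling followed by GC-MS suggests that acetate feeds sterols but not fatty acids. Fatty acids show no clear enrichment above natural background, around 1.5%. Yet [1-14C]acetate enters both classes about equally, each at roughly 10 nmol per hour per 10^8 cells. Use 14C to measure incorporation into fatty acids.

Even with matched culture conditions, this isn't a like-for-like comparison of isotopes, because label position and readout also differ. One possible reason for the gap is that the large fatty acid pool dilutes new 13C into the background. Alternatively, the GC-MS analysis may miss the labelled molecules, or the 14C rate may be overestimated.

## Measuring incorporation

Incubate 10^8 cells for 16 hours in 5 ml of medium containing 4 mM acetate and 10 µCi of [1-14C]acetate. Keep glucose, threonine, leucine and proline at 4 mM each. Run reference cells alongside, because rates vary considerably between experiments.

Extract the lipids, split the extract in half and dry both halves. Transesterify one in methanol and sulfuric acid (40:1) at 80°C for an hour, then cool, add water and recover the fatty acid methyl esters in hexane. Redissolve the other in chloroform and methanol (2:1) for sterols. Run measured aliquots on separate thin-layer chromatography plates and quantify each band's radioactivity.

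Divide band dpm by the medium's dpm per nmol of total acetate, correct for both the split and the fraction loaded, and normalise to time and cell number. This measures retained acetate label, so it omits synthesis from other precursors.

Carbon-13 GC-MS still works for identifying which sterols are made. Imported cholesterol should stay unlabelled, while labelled endogenous sterols confirm tracer uptake.

## If you must rely on carbon-13

Estimate the expected enrichment beforehand from the fatty acid pool size and likely incorporation, and compare it with the scatter in unlabelled cultures. Treat a flat result only as an upper bound, and try more sensitive isotopologue analysis first.

## How far this holds

These expectations apply to procyclic Trypanosoma brucei EATRO1125.T7T in SDM79 with 10% serum and the carbon sources above, where 13C from glucose also goes undetected in fatty acids. The even split depends on metabolism: blocking acetyl-CoA production from both glucose and threonine roughly triples acetate incorporation into fatty acids and nearly abolishes it in sterols. Check before relying on either pattern in other cells that both make and scavenge lipids.

By default, measure incorporation with 14C, identify sterols with 13C, and report flat fatty acid enrichment as below detection, never as absent synthesis.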